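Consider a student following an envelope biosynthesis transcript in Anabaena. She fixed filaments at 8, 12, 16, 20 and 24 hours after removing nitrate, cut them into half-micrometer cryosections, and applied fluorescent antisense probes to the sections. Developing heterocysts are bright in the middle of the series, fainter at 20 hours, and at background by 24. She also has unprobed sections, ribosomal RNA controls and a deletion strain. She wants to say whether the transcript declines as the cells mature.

She can read this as a decline, provided her ordinary controls pass. Let us see why.

There is a setting in which a blank at one day would worry me. When intact heterocysts are permeabilized with ethanol, probes must cross the envelope, and labeling can vanish at about that age and return a day or so later. The likely explanation is a barrier that is tightest when newly made. With whole cells, you would keep collecting through 48 hours before concluding anything.

But look at what she put on the slide. Her sections are half a micrometer thick, and a heterocyst is several micrometers across. The knife has exposed the cytoplasm, and the probe lands directly on it. However tight the envelope becomes, it does not stand between the probe and the RNA. She has no reason to extend the experiment to wait for access to return.

She should therefore do the usual analysis. First, she selects profiles that pass through the cell interior and classifies them by morphology, without looking at the probe channel. Second, she confirms that exposure and hybridization conditions were the same throughout the series. Third, she measures mean intensity over the cytoplasm and subtracts the mean from unprobed profiles at the same stage, because natural fluorescence changes during differentiation.

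Fourth, she reads her controls. The strain lacking the target region should sit at background, and the ribosomal probe should show that the sections retained RNA. Fifth, she plots corrected intensity and the fraction of positive profiles against time, using independent cultures as replicates.

If the fall remains, she reports that the transcript peaks during development and drops below her detection limit by 24 hours. That is a statement about RNA abundance over the period she sampled, and it answers her question.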